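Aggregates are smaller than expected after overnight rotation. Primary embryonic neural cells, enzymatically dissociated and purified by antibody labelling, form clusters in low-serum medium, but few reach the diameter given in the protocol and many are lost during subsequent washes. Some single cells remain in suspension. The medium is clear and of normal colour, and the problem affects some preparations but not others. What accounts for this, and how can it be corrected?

The likeliest cause is variation in seeding concentration, particularly if each preparation goes into a fixed volume regardless of yield. Very sparse cells collide too rarely, but adding more does not always help. Embryonic quail enteric neural cells tend to form smaller, more numerous aggregates when crowded, though other neural cells may behave differently. Count viable cells after purification and seed at the protocol's concentration in a constant volume. If none is given, compare 0.15, 0.3, 0.5 and 1 million cells per ml from one preparation.

Next is overdigestion, which strips adhesion proteins such as N-cadherin and NCAM. Standardise the enzyme lot, tissue amount and digestion time, stop digestion promptly, and triturate gently. If you use trypsin with EDTA, try dispase or collagenase in calcium-containing buffer. Cadherins need calcium, so also wash out any EDTA from the purification buffer.

The third possibility is damage during a long purification. Keep cells cold while labelling, shorten the wait before culture, and aim for viability above 90%.

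The cultures themselves help distinguish these. Plentiful, smooth, small aggregates suggest crowding, whereas a few smooth ones suggest too few cells. Loose clusters among many live single cells point to poor adhesion, and debris with trypan blue-positive cells points to damage. Some remaining single cells are normal. Plotting past yields against aggregate size may settle it without another experiment.

The wash losses probably follow from the size, since small aggregates settle slowly. Spin at about 100 g for three minutes, use BSA-coated tubes and wide-bore tips, and leave a little liquid behind. Inspect the supernatant before discarding it.

If aggregates remain small at a controlled concentration, test rotation speeds about 20% lower and higher or extend the culture to 36 to 48 hours, applying the same change to every group.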